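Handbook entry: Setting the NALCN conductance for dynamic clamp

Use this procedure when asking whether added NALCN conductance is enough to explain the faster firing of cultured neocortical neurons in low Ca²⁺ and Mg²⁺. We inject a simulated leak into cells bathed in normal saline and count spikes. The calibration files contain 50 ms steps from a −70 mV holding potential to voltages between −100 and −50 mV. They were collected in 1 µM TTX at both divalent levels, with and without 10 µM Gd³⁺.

The verdict on firing depends on the conductance you enter. Calibrating at −70 mV can make it up to roughly threefold too small, because low divalents may also turn on a voltage-dependent outward current that Gd³⁺ removes along with NALCN. You could then wrongly dismiss NALCN.

1. Load sweeps without leak subtraction, which would erase the signal, and average the final 5 ms of each step.
2. Work out D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)] cell by cell, to discard changes that Gd³⁺ does not block.
3. Check for reversal far negative to 0 mV or an inactivating outward hump at −60 to −50 mV. Either indicates the opposing current, which is known from only one preparation. If D is straight and heads to zero near 0 mV, calibration at rest is fine.
4. Otherwise, use −100 mV, where interference appears weakest. Make sure D(V)/V has leveled off there. If it is still changing, collect more negative steps and leave the calibration unresolved.
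5. Set g = D(−100)/(−100 mV), which gives nanosiemens when D is in picoamps. Simulate a membrane current of g × (V − 0 mV), equal to 0.7 × D(−100) at −70 mV. Avoid a slope fitted across the steps, since it includes both currents.
6. Inspect hyperpolarizing sweeps for a sagging inward current, which casts doubt on constant g. Passing this check and the plateau check still does not prove that g holds up to rest.
7. Test smaller conductances and larger ones, to about 3g, without treating that range as a bound. Other Gd³⁺-sensitive channels can inflate g. Meanwhile, NALCN in cell lines can conduct less when hyperpolarized, so g could be nearly threefold low, and possibly worse with a deeper anchor.
8. Present firing across the range, with both scaled and measured resting currents. Failure to reproduce the firing at g alone does not exclude NALCN, and firmly crediting it requires knockout or knockdown.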